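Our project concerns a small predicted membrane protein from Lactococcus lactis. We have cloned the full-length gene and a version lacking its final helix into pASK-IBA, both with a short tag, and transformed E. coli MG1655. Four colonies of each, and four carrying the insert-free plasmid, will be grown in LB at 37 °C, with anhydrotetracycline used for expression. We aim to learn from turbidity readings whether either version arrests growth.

The comparison depends on a reference that induction leaves healthy. Dosing freshly inoculated flasks can inhibit the insert-free strain, making real arrest hard to distinguish from background. Plasmid-free MG1655, included without antibiotic, cannot reveal this, since the effect requires the vector.

All flasks will therefore start at OD600 0.05 and remain uninduced until they individually reach 0.5. Each will then supply two subcultures, one with 0.2 µg/mL anhydrotetracycline and one with solvent. We will sample immediately and at 30-minute intervals through 240 minutes, diluting turbid samples.

We will first inspect the insert-free pairs, because this induction point is not established for every strain. Divergence will trigger a repeat at a smaller dose or higher density, with a blot to confirm production.

For each colony, we will compute D = log2(OD at 120 minutes / OD at dosing) and subtract the solvent value from the induced value. A version will be called inhibitory if this difference is significantly below the reference's by Dunnett's test. We will examine cell shape, since filaments make turbidity misleading.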